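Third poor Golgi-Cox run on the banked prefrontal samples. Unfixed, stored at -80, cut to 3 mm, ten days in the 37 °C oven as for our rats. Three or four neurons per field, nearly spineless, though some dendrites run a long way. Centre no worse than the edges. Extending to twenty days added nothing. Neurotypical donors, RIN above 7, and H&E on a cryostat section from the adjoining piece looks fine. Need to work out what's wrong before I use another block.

The likeliest problem is the 37 °C oven. Thawed, unfixed brain digests itself quickly when warm, leaving few filled cells and bare dendrites, even though warmth helps the survivors fill a long way. Your RIN and H&E describe the tissue before incubation, so they would miss this. An even result through the block and no gain at twenty days argue against poor penetration or too little time.

The remedy is to impregnate cold, as even room temperature allows decay. Thaw a 3 mm slab directly in chilled solution and keep it dark in an ice-water bath, or failing that at 4 °C. Renew with chilled solution after 24 hours, then weekly, and allow about 30 days, since cold slows filling. Expect more neurons and spines, with somewhat shorter visible dendrites. The gain is less certain in cortex than cerebellum, so pilot an offcut first.

Two other causes are worth excluding. Ice damages membranes and fine processes at a scale RIN and H&E don't test. The solution or developer could also be off, though that is unlikely if recent rats stained well with the same batches.

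You can separate these without using another human block. Halve two rat brains, freeze one hemisphere of each as the bank does, and hold those at -80 for a few days. Run fresh and frozen 3 mm slabs at 37 °C for ten days and in ice water for 30, all in the dark.

- If frozen slabs work only in the cold, the oven is the cause.
- If only the frozen slabs fail, at both temperatures, suspect freezing damage, and stop using these blocks for spine counts if the cold human pilot also fails.
- If fresh slabs fail at 37 °C too, remake the impregnation solution and developer.
- If everything works, still try the cold human pilot, and look at the donors' postmortem interval, agonal state and any thawing in storage.

If cold doesn't help, ask the bank for formalin-fixed, never-frozen tissue from the same donors, with the shortest fixation available, and pilot Golgi-Kopsch or rapid Golgi. Fresh autopsy or surgical cortex is better still for Golgi-Cox, and when lightly fixed it also suits DiI labelling.

Frozen tissue that stays bald can still be used for PSD-95 or spinophilin puncta, or synaptic protein levels, accepting that these don't give spine shape. Don't report spine densities from the three existing runs, since they would largely reflect preservation.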